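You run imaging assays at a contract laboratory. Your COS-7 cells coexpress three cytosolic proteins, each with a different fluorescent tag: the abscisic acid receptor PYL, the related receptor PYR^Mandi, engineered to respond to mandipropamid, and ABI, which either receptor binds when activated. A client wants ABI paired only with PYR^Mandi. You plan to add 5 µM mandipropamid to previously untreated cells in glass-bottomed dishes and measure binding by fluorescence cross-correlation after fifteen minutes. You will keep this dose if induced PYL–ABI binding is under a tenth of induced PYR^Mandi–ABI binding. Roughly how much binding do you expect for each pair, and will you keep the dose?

Cross-correlation tells us how often two colors move through the focus together, which is a step removed from a drug activating a receptor. For the intended pair, that step is short. Mandipropamid enters cells readily and activates PYR^Mandi well below micromolar concentrations, so 5 µM for fifteen minutes should approach saturation. The signal will still fall short of complete binding, because some tags are dark, the detection volumes overlap imperfectly, and whichever partner is in excess remains partly free.

Could the same dose activate PYL? The receptors are related, but recognition of mandipropamid depends on several substitutions that reshape the binding pocket, and PYL lacks them. Saturating the engineered receptor gives us little reason to expect occupancy of the natural one. These cells have not been treated, so there is no leftover abscisic acid either. Any basal PYL–ABI association belongs to the baseline, and competition from activated PYR^Mandi should, if anything, reduce it.

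PYL might instead travel with ABI indirectly, since receptors in this family can dimerize. However, the activated receptor binds the phosphatase through a surface that overlaps its dimer interface, so PYR^Mandi is unlikely to hold ABI and carry PYL along at once. All three proteins are cytosolic, with no membrane anchor to make them move together.

Finally, the ratio could reflect the optics. Bleed-through creates apparent correlation, but it is largely present before treatment too, and our criterion concerns the induced change. A tenth of the intended signal is only a few hundredths, so individual cells may cross that line through noise even when the average sits near zero.

I expect an induced relative cross-correlation of roughly 0.3 to 0.5 for PYR^Mandi–ABI, reflecting near-saturated binding, and about zero, probably below 0.02, for PYL–ABI. We should keep 5 µM. I am fairly confident it will meet the criterion, though less sure of the absolute amplitude.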